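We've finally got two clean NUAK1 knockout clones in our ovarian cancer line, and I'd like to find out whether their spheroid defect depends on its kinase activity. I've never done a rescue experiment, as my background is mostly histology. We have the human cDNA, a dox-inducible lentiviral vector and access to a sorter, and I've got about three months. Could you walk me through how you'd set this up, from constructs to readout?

I'd put empty vector, wild-type NUAK1 and kinase-dead D196A (the magnesium-binding aspartate) into both clones, with parental cells carrying empty vector as your benchmark. Add the ATP-binding lysine mutant K84A or the activation-loop mutant T211A as a second test. I'd lead with the aspartate because lysine mutants of some kinases, such as LKB1, can keep enough activity to rescue, though K84A may be fine. Use the same small tag throughout, silently mutate the guide site if Cas9 persists, and sequence each plasmid.

Allow three weeks for cloning and three for making pools. Transduce at about 30% positive cells so most carry one copy, then sort on a constitutive fluorescent marker or drug-select. Keep pools to avoid further clonal variation, and freeze some early.

Spend two weeks titrating dox (0 to 1,000 ng/mL, in tetracycline-free serum) until each construct matches parental levels on a NUAK1 blot. Phospho-MYPT1 Ser445 should recover with wild type only, so check each mutant against empty vector.

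Use the last month for three independent spheroid experiments. Induce 48 hours ahead, seed around 2,000 cells per well in round-bottom ultra-low attachment plates (or use your established conditions), and refresh dox every two days. Run six wells per line, with and without dox, and measure area, compactness and viability around days 3 and 7. Your histology will be useful for Ki-67 and cleaved caspase-3 staining.

If only wild type rescues at matched expression, the phenotype needs kinase activity. If both mutants rescue too, suspect a scaffolding role. If the second mutant rescues but D196A doesn't, a little activity may be enough. If nothing rescues, check expression in the spheroids and induce earlier before blaming clonal artifacts.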